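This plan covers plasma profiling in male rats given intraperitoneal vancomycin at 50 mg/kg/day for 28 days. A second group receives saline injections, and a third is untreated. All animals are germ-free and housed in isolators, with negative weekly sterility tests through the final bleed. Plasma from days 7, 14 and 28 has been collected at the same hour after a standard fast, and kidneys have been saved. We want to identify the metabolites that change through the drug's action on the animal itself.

Compare the vancomycin group directly with the saline group, and read the differences as effects on the host.

That reading would need testing in conventionally colonized rats. In those animals, repeated injection can lower secondary bile acids and hippuric acid much as oral dosing does, possibly because some drug reaches intestinal bacteria through bile. These rats were germ-free throughout, so any drug entering the intestine had no bacteria to act on. Fecal drug assays and community profiling are not needed to support the attribution.

1. Run samples in randomized order with pooled quality controls and blanks. Remove features that are poorly reproducible or indistinguishable from the blanks. Secondary bile acids should be essentially absent in every group, so do not form ratios from their background signals.
2. For each remaining metabolite, calculate log10(value / median of untreated rats on the same day).
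3. Fit treatment and day as fixed effects and rat as a random effect. Include isolator as a blocking factor if the groups were spread over several.
4. Estimate the contrast between vancomycin and saline, which accounts for the vehicle and the stress of injection. Inspect residuals and plot each day separately to see whether the response grows with time.
5. Control the false discovery rate across metabolites at 5% with the Benjamini-Hochberg procedure. Raise 10 to the power of each contrast and its confidence limits to obtain fold changes. Treat wide intervals, which are common for bile acids, as inconclusive.
6. Measure plasma creatinine and urea, and examine kidney sections. Vancomycin can injure the kidneys, so flag changes that may follow from impaired excretion. These still count as host effects.

Report the resulting list as the host response to repeated vancomycin in germ-free male rats, with no correction for a microbial contribution.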